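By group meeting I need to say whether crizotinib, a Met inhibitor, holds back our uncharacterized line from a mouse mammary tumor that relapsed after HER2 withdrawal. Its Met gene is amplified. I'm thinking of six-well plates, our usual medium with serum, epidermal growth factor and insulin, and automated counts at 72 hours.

First I need growth to inhibit. In one Met-amplified line from a relapsed mouse mammary tumor, those supplements aren't enough: proliferation takes hepatocyte growth factor (HGF), Met's ligand, and crizotinib suppresses it. Because the picture varies across labs, I'll check mine. I'll wash the cells, count at seeding, and run solvent and 500 nM crizotinib with and without 250 ng/mL HGF. If the solvent wells gain cells only with HGF, I'll add it to our medium and present the drug comparison made with it.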